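A protein barely leaves the membrane when an enzyme destroys a lipid, so a hasty reader calls it lipid-independent. But the anchor used to recruit that enzyme can already have lowered the protein's membrane signal, for unknown reasons. Controls carry the anchor too, and conceal the loss.

Similarly, an inactivated synaptic blocker used as a control in flies can slightly shift neuronal branching, possibly through residual activity. When it shifts the same way as the active blocker, the measured effect shrinks. Both comparisons start partway to the outcome.

Exercise.

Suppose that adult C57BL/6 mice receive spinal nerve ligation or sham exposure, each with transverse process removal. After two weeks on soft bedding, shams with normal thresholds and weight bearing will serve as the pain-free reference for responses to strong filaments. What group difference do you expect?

Solution. The reference is itself manipulated, so shared effects will drop out. Like the anchor, bone removal is present in both groups, and could make ligated mice seem less hyperalgesic than they are.

Sham rats can remain hyperalgesic on the operated side at two weeks despite passing both tests. Even rat results are inconsistent across labs, so in mice this is only a suspicion.

To settle it, add naive mice. Before surgery and on day 14, grade reactions from 0 (none) to 4 (licking or biting) across mouse-appropriate forces reaching well above threshold, noting any that passively lift the paw. Compare sham and naive changes in area under the curve beyond the preoperative threshold.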